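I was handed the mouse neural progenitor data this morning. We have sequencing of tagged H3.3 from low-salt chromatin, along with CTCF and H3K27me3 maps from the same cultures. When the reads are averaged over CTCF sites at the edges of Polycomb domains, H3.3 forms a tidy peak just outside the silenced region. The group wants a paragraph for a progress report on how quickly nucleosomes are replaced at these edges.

Most people would start by equating that peak with rapid exchange, since H3.3 follows turnover across the genome. But the relationship can invert at particular kinds of site. At fly dCTCF boundaries, low-salt H3.3 peaks where metabolic labeling shows less turnover than nearby, although both rise at GAGA factor sites. That evidence comes from one fly cell line, so I cannot assume either direction in mouse. I will write only that H3.3 is enriched. To get the direction, I need to label new histones in these progenitors and compare peak with flanks, allowing for nucleosome occupancy.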